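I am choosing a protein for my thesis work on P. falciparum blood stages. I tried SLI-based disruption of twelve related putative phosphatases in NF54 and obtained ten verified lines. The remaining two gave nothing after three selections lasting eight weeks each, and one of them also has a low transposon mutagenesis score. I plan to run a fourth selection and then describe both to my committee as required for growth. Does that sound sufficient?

Put that time into conditional knockouts, because a fourth selection would inherit any defect in the construct or difficulty at the locus.

Roughly one dispensable gene in six may resist this technique, so two out of twelve could easily be background. The figure is tentative, and your lab's record with known dispensable genes is worth checking. Calling that rate f and the essential fraction p, the probability that a failure is essential is p / [p + (1 − p)f]. If a tenth of such phosphatases are essential, that is only 40%.

Tell your committee that both are "Undetermined (no integrants recovered)", and show the transposon score separately as a prediction. Search for verified knockouts. If there are none, excise each catalytic region with DiCre, confirm this by PCR and by protein loss where detectable, and track growth against mock treatment for about four cycles.

If proliferation stops, ideally in two independent clones, write "Essential" for asexual growth in your conditions. If it continues, write "Dispensable in vitro" and give the measured growth.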